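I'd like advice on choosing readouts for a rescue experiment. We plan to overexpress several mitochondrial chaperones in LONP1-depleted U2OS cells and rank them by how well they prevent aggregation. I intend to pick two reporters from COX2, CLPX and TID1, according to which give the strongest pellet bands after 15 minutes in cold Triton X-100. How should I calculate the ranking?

Choose the reporters from sonicated lysates, because the whole ranking depends on what their pellets mean. COX2 pellets from gentle Triton extracts of LONP1-depleted human cells, but less does so after sonication. CLPX and TID1 remain insoluble. Since it is unproven whether the releasable COX2 is aggregate, a chaperone that reduced it would not necessarily be preventing aggregation.

After extraction, give every lysate eight 5-second pulses on ice, then spin at 14,000 rpm for 15 minutes at 4°C. Wash the pellets twice with PBS and dissolve them for an hour in the original volume of 8 M urea with 1% SDS. Blot equal volumes and calculate f = pellet/(pellet + supernatant). Raw pellet bands would also reflect abundance, which falls for COX2.

A reporter qualifies as strongly insoluble only if its sonicated f is higher in depleted cells than in controls. Score rescue as (f in depleted cells − f with chaperone)/(f in depleted cells − f in controls). Use CLPX and TID1, and rank the chaperones on that score.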